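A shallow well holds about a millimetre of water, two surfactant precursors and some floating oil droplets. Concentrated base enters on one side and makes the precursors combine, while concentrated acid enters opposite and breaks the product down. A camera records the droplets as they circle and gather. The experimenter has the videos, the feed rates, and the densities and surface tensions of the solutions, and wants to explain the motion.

Begin with what a droplet reports. It rides on the sum of all surface flows, and each feed delivers volume and density as well as chemistry.

Take depth h, width L, viscosity μ and feed rate Q. Volume conservation gives a pumping speed of about Q/(hL).

For the other flows, let x run along the layer and z upward. Combining hydrostatic pressure with viscous balance gives μ ∂³u/∂z³ = −g ∂ρ/∂x. Require no slip at the floor, no net flux, and a surface stress μ ∂u/∂z = ∂γ/∂x. Integrating, and replacing gradients with differences over L, gives

surface speed ≈ Δρgh³/(48μL) + Δγh/(4μL).

The first term needs no surfactant. Molar feeds can differ by tens of kilograms per cubic metre, allowing up to roughly a millimetre per second in a centimetre-wide well. Flow away from the base therefore cannot identify the second, Marangoni, term. Nor can direction exclude buoyancy, because a real well is more complicated than this single overturning cell.

The terms must be separated experimentally.

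1. Estimate all three speeds, treating Δγ between separate solutions as an upper bound.
2. At fixed depth and feed rate, keep both feeds and omit each precursor in turn. This is the decisive control, since anything surviving both omissions does not require the product.
3. Swap the inlets to see whether the pattern follows the solutions.
4. Replace each feed with water, then both, remembering that this removes density contrast and chemistry together.
5. In every run, map circulation by particle image velocimetry over about two minutes and score clustering separately. The feeds can cause the first while surfactant causes the second. Compare speeds for a partial surfactant contribution.
6. Match both feeds and the bath in density using an additive with little surface activity. Buoyant flow should weaken. Until then buoyancy is unproven, since heat, salt gradients and any emulsifier remain.

Dilute feeds and much thinner films make buoyancy less important.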